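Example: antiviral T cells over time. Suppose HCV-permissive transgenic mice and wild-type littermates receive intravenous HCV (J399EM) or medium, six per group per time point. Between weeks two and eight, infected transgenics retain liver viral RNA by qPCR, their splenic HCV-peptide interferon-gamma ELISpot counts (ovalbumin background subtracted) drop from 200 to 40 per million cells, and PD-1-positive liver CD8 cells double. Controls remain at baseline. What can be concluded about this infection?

My first question is what else the inoculum does. It carries serum proteins, producer-cell debris and RNA that could linger without replicating. But wild-type littermates receive the same material and stay at baseline, and carryover is unlikely to last eight weeks in transgenics alone. Reactivity to serum in the ELISpot medium would also appear in the ovalbumin wells and be subtracted.

Next I wonder about handling. Liver digestion and cell isolation can alter surface staining and recovery, but controls undergo the same steps, so I doubt these would create a selective doubling of PD-1-positive cells. The biology is more ambiguous, since PD-1 also marks activation, and splenic counts can fall through contraction or migration to the liver.

Could this be peculiar to J399EM? Other strains might differ in magnitude or timing, but that limits generalisation without making the response to this virus an artefact.

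I conclude that J399EM establishes infection lasting at least eight weeks in these transgenics, with a fivefold decline in the splenic HCV-specific interferon-gamma response and increased PD-1 positivity among liver CD8 cells. That is consistent with exhaustion. To establish exhaustion itself, I would test the function of HCV-specific liver T cells and whether PD-1 blockade restores it.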